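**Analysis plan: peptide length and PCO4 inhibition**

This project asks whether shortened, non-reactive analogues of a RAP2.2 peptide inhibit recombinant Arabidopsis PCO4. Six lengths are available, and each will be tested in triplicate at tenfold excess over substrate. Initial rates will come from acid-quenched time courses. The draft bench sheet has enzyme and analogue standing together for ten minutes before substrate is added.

We will amend the sheet so that the primary assay delivers analogue and substrate together. Prior exposure to mimics can accelerate PCO4 several-fold and make inhibitors appear activating, which a time-matched vehicle cannot correct because it lacks the mimic. Preincubation will be analysed separately, and each order will have vehicle and unrelated-peptide controls.

The endpoint is R, the analogue rate divided by the corresponding vehicle rate. Hits require a simultaneous-addition R below one beyond control scatter, confirmed by dose-response in that order. A higher preincubated R will be reported as possible priming.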